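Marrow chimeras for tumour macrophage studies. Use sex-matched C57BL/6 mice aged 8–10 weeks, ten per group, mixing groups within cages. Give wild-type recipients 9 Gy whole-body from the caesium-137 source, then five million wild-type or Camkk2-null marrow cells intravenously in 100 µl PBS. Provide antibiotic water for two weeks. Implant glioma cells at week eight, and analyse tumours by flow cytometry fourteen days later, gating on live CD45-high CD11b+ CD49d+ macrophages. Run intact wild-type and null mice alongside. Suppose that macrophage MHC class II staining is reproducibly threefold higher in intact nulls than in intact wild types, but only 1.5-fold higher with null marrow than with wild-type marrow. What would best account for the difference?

Let's write down what changes between our two comparisons. Intact nulls lack CaMKK2 everywhere, whereas the chimeras lack it only in cells that the graft replaces. The chimeras have also been irradiated, head included.

Could surviving host marrow dilute the effect? If null macrophages stain at 3 and wild types at 1, a mean of 1.5 requires about 75% host cells. After 9 Gy, five million donor cells and eight weeks, we expect roughly 90% or more donor monocytes, which would give about 2.8. Our CD45-high CD49d+ gate also largely excludes the microglia that survive irradiation. Host contamination is therefore far too small.

Does irradiation cancel because both chimera groups receive it? It need not, since lasting brain inflammation could raise MHC class II in both and compress the ratio. But an additive effect would have to turn 3 versus 1 into 6 versus 4, quadrupling the baseline. That seems unlikely in macrophages recruited two months later, although some compression is possible. We can check by comparing wild-type-marrow chimeras directly with intact wild types.

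Provided those baselines are similar, our best explanation is that much of the intact phenotype comes from losing CaMKK2 in cells that transplantation does not replace, acting indirectly on the macrophages. Neurons, which express it strongly, are good candidates, though microglia and other resident cells remain possible. The remaining 1.5-fold reflects a marrow-derived contribution, not necessarily intrinsic to macrophages. Putting wild-type marrow into null recipients would test this, and we would expect raised MHC class II there.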